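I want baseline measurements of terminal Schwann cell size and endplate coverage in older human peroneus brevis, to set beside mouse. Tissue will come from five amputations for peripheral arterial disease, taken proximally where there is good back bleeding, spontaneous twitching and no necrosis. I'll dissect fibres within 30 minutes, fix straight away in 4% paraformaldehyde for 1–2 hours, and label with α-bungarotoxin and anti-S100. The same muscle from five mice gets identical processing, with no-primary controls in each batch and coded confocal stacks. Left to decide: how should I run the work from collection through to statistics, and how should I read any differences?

Let's follow a terminal Schwann cell from the patient's leg. It may have lived for years with poor perfusion, and if its axon withdrew, it could already be extending processes. To distort our baseline, that would have to affect a substantial share of junctions. Proximal, bleeding muscle without necrosis makes severe damage unlikely, although twitching does not prove innervation. We can record diabetes and neuropathy, and label neurofilament and SV2 in spare bundles to see how many endplates are occupied.

Then its blood supply stops, and it waits up to 30 minutes for fixative. Signalling changes within minutes, but substantial sprouting takes many hours to days. Small bundles fix quickly, so we should capture essentially the shape it had in the leg.

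We can therefore go ahead as planned. We log the times of any tourniquet, excision and fixation, keep tissue moist in cool physiological saline, and pin it near resting length. We choose one fixation time within your range and stain both species together, adding a nuclear stain for cell counts. With matched optical sampling and a preset threshold rule, we image roughly 20 to 40 face-on endplates per individual, selected on the bungarotoxin channel. We measure receptor area, S100 area, cell number, area per cell and the percentage of receptor area covered.

For statistics, we compare five human means with five mouse means using Welch's test and confidence intervals, or use a mixed model with junctions nested within individuals. Human endplates are generally smaller, so we report cell size both in absolute terms and relative to receptor area. Consistent differences can be read as real morphological differences between older human muscle from viable amputation margins and mouse muscle of the stated age. That gives you the baseline you want, though it does not apportion the difference among species, age and vascular history.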